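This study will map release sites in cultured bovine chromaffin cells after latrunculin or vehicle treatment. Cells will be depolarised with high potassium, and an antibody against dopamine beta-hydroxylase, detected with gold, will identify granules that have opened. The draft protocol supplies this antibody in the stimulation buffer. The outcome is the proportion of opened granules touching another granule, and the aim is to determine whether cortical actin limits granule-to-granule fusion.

The primary analysis will use cells that meet antibody only after fixation. The reason comes from PMA-stimulated human umbilical vein endothelial cells, where cytochalasin E and antibody against von Willebrand factor together cause a steep rise in granule contacts. There, the drug alone causes no rise and antibody alone a minor one. Chromaffin cells, latrunculin and this antibody may behave differently, but the draft protocol could not reveal such an interaction, so we will test for it.

1. Each cell preparation will be divided into four groups: vehicle and latrunculin, each stimulated with and without antibody. We will use at least three independent preparations.

2. Timing, solvent concentration and buffer pH will be identical across groups. Acidic medium can itself increase contacts in the endothelial system.

3. All groups will be fixed and then labelled, without permeabilisation, with antibody and 10 nm gold. This includes groups already exposed to antibody, so that all receive the same final labelling.

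4. A scorer unaware of group identity will follow opened granules through serial sections. For each group in each preparation, the contact fraction will be the number of opened granules touching another granule divided by all opened granules scored.

5. The drug effect will be the latrunculin fraction minus the vehicle fraction in the antibody-free groups. We will calculate the same difference in the antibody-exposed groups, and subtract the first difference from the second to estimate the interaction. Uncertainty will be calculated across preparations.

6. The outcome will be described as contact, because touching does not establish fusion. We will also report the number of opened granules found per cell, as emptied granules may be overlooked.

An increase confined to antibody-exposed cells will be reported as antibody-dependent, and the antibody-free estimate will stand as the result. An increase that holds without antibody will be attributed to latrunculin and taken forward to live imaging to confirm merging.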